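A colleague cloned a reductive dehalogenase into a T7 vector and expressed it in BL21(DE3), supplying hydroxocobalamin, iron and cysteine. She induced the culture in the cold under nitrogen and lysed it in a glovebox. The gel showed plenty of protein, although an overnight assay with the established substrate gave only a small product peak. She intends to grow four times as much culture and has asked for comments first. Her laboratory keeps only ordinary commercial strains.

More culture may simply give her more inactive protein. A gel cannot show whether the enzyme has acquired its cobalamin and two [4Fe-4S] clusters.

She should first move the gene behind a trc promoter and express it in DH5α, keeping her supplements and anoxic handling. Although usually reserved for cloning, this strain can give substantially more activity than BL21(DE3), even with only its native B12 transport.

She should also introduce btuCEDFB on high-copy pRSFDuet. Its T7 promoters make it look pointless in a host without T7 polymerase, yet it can roughly double cobalt loading and activity. Background transcription from many copies is a plausible but untested explanation.

The support for this host choice is narrow, so she should verify it with her enzyme. That means putting identical plasmids into both strains and including a DH5α culture with empty pRSFDuet. She can then assay the lysates with titanium(III) citrate and methyl viologen, divide product by the amount of cells used, and scale up the winner, however faint its band.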